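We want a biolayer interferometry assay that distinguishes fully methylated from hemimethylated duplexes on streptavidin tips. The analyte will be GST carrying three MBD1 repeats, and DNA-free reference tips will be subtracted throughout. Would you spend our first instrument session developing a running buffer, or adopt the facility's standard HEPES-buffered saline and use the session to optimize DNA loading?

Best answer: Protein sticking to the sensor is the familiar concern, and your reference tips account for it. What they miss is a multivalent analyte binding the wrong part of the ligand. Contacts too feeble to matter singly can become durable when one molecule makes many. Your repeats could settle on the backbone of either duplex, so hemimethylated tips would pass for fully methylated ones, perhaps at any loading density.

I would develop the buffer. Standard saline has about 150 mM NaCl, at which this construct can be essentially unselective in polarization assays without competitor DNA. The likely explanation is charge attraction, which extra salt screens. In that format, 400 mM NaCl with 1.5 µM protein can resolve your two states. The record across labs is uneven, and surfaces may change the optimum, so treat those figures as something to test.

Load tips lightly and equally with each duplex. Compare 150, 300, 400 and 500 mM NaCl, matching baseline and sample buffers, with a protein series that reaches several micromolar. Keep the combination that gives a strong response on fully methylated DNA and little on hemimethylated DNA, and refine loading in that buffer.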